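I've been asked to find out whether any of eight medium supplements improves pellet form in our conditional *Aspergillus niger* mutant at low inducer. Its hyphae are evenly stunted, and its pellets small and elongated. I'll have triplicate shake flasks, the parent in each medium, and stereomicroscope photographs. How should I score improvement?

Form is several properties, and any single score would have to merge them. If one improves while another pulls the score down, I'll see almost nothing. Even unresponsive parts can hide a change: in kidney cells lacking Rac1, a signal that is excessive just before division looks normal in extracts dominated by cells at other stages.

My obvious candidate, morphology number, goes roughly as (solidity/aspect ratio)^1.5. A supplement making pellets rounder but shaggier could therefore be discarded as inactive.

With inducer, that combination can mark real rescue. Normal hyphae come back in patches, solidity drops, and the improved aspect ratio never shows in the score. I don't know that supplements act likewise, so I'll plot the measurements individually and look for both falling together. I'll rank on distance from the parent in the same medium, separately for diameter, aspect ratio and pelleted share of fungal area, reporting any conflicts. Wherever solidity moves away from the parent, I'll examine the edges before calling it damage.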